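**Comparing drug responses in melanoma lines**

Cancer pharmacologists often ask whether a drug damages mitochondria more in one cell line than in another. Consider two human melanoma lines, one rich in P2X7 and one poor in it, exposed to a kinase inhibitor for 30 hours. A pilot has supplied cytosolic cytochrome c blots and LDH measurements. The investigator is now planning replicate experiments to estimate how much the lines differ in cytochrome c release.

A cytosolic fraction contains only the released protein that is still inside the cell at harvest. Over many hours, vesicle-shedding cells may export cytochrome c, and unequal export can shrink or reverse a difference between lines. Evidence for P2X7-dependent loading is limited and comes from microglia, so test for it in melanoma while basing the comparison on mitochondrial loss.

1. Keep the medium from all treated and untreated wells. Do so whatever the LDH result, since shedding needs no membrane rupture.
2. Centrifuge it at 800 × g for 10 minutes at 4°C, and combine the pelleted cells with the adherent ones.
3. Centrifuge the supernatant at 10,000 × g, initially for 30 minutes. Lyse this vesicle pellet and add a fixed loading standard, such as 1 µg of carbonic anhydrase.
4. Count the cells and fractionate them with digitonin titrated for each line.
5. Blot known cell equivalents for mitochondrial (M), cytosolic (C) and vesicular (V) cytochrome c. Total vesicle protein cannot replace V, because similar amounts of vesicles may carry very different cargo.
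6. Divide M by a mitochondrial marker that the drug leaves unchanged, such as VDAC, to obtain m.
7. Calculate **L = 100 × (1 − m_treated/m_untreated)** against each line's own control. The main result is the difference in L, in percentage points, with a confidence interval across independent experiments. Present C and V beside it.

Degradation or reduced synthesis can also lower M, so check that gains in C and V cover the loss. If they do, the change in (C + V)/(M + C + V) should order the lines as L does. Otherwise, assay the remaining medium and report L as net depletion. Probe the vesicle pellet for mitochondrial markers too, since it may contain mitochondria or apoptotic bodies. Should extracellular cytochrome c prove negligible in all groups, C/(C + M) will serve.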